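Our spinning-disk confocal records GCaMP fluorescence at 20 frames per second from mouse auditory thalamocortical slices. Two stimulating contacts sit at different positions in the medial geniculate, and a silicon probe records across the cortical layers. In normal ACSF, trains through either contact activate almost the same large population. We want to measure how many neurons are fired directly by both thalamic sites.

Write the direct populations as A and B. If each contact also ignites an UP state, a recurrent burst involving population R, the slow camera sees A ∪ R and B ∪ R. Their intersection is (A ∩ B) ∪ R, so the apparent convergence is mostly network activity.

Reducing current removes R only below ignition. Because ignition often takes less current than short-latency spiking, A and B have largely vanished by then. R must be removed through the bath.

For each contact, therefore, find a current that consistently produces bursts in normal ACSF but none with about 4 mM CaCl₂ and 4.2 mM MgCl₂, phosphate and sulfate omitted. Use the probe to verify that sustained layer 5 firing stops while each early field potential keeps its amplitude. Build each map in that solution from nine or more burst-free trials, and count the cells common to both.

Elevated divalents can conceal targets, and this indicator and frame rate may miss single spikes, so check sensitivity and latency with cell-attached recordings. Few data support the recruitment order, so test a range of currents at each contact.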